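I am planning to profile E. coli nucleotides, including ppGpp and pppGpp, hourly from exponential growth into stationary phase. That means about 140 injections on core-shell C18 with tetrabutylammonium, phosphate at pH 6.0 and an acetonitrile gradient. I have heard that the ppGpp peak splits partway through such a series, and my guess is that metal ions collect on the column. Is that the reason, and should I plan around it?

Metals are the probable explanation, though the remedy might instead work by removing other deposits. Do plan for it: one such packing, at least, splits ppGpp after 30–50 runs, despite a reported life near 250. Regular washes with 50 mM EDTA, pH 8.0, bring the shape back. Check your column's pH rating, flush with mostly water on either side to avoid precipitation, and try washing every 20–25 injections. UV measurement of ppGpp and pppGpp will still be unreliable, so divide each extract, using C18 for the housekeeping pools and anion exchange for those two.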